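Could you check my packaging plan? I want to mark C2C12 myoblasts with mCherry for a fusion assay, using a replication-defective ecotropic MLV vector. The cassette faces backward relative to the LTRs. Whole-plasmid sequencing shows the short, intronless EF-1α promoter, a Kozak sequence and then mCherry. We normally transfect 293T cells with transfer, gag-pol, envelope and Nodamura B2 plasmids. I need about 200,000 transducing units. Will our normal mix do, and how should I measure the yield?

The detail that matters is that your backward promoter reads directly into mCherry. Its transcript is complementary to the vector genome, so the producers will make double-stranded RNA, which lowers titer. B2 suppresses the response to that RNA and recovers part of the loss.

I would drop B2 if an intron just after the transcription start carried an antisense polyadenylation signal. That design ends the opposing transcript early, and adding B2 to it can reduce γ-retroviral yield. Your sequence shows no such insert, so use your normal mix.

1. Transfect the 293T cells with all four plasmids. Keep your established amounts, and follow your usual schedule for changing the medium.

2. Look at the producers before harvesting. They should be red, because nothing interrupts mCherry transcription from this plasmid. If they are dark, check the transfection.

3. Collect the supernatant at about 48 hours and pass it through a 0.45 µm low-binding filter, so that fluorescent producers do not carry over.

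4. Apply serial dilutions to a counted number of C2C12 cells, keeping one well untransduced to set the gate. Ordinary human cells cannot be used to titer an ecotropic vector.

5. Measure mCherry by flow cytometry two to three days later, and choose wells that are clearly above background but under 20% positive. At higher fractions, cells that received several particles make you undercount.

6. Multiply the positive fraction by the number of cells seeded, then divide by the mL of undiluted supernatant added. This gives transducing units per mL.

7. Divide 200,000 by that titer to find the volume you need. B2 gives only partial rescue, so allow for extra producer plates.

If you later consider another additive, test it separately in at least three paired preparations, balancing any added DNA with empty plasmid. For this batch, go ahead as planned.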